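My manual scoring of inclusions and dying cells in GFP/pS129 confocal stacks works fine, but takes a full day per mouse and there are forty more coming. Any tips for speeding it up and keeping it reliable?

I'd sample less and let software propose the cells, leaving you to confirm them. Variation between mice usually dominates, so exhaustive counting adds little. Try four to six evenly spaced sections with systematic random fields, aiming for 100 to 200 inclusions per mouse. Subsample your finished animals to check that this gives the same answer.

Segment nuclei with Cellpose or StarDist, and detect inclusions by thresholding or with ilastik, keeping acquisition settings fixed. If these are seeded synuclein-GFP mice, detect on GFP intensity and shape and score pS129 afterwards, since a few inclusions can lack pS129, often in pyknotic cells, and requiring both would undercount death. Find dying cells independently from the nuclear stain. Check that size filters retain shrunken nuclei, and cover more area for these rare events.

Run detection overnight, then review cropped candidates in Fiji or napari with one keystroke per category. Keep a few z-planes in each crop, since projections create false overlaps.

Before committing, compare against three to five manually scored mice, including controls and heavy pathology. Aim for precision and recall of around 90%, with similar errors across groups, then freeze the settings. Blind the filenames, mix groups within sessions, and fully hand-score about 10% of fields to catch misses and drift.

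If segmentation still struggles after two or three days of tuning, use Cell Counter on the reduced sample, with a sheet of example images for borderline calls. That alone may save most of the time.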